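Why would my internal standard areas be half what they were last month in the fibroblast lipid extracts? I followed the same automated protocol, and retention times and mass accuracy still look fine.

My best bet is reduced MS sensitivity, since a dirty source can halve the signal without affecting retention times or mass accuracy. Inject a fresh dilution from an unopened standard, your current working mix at the same nominal concentration, and a stored extract from last month, then compare with your old areas.

1. If everything is low, clean the source, check the spray position and rerun the tune. If that fails, make fresh mobile phases and check for air in the injection syringe or a changed injection volume.

2. If only the working mix and new extracts are low, suspect a dilution error or lipids coming out of solution in the freezer. Remake the mix, warming and sonicating the stock first.

3. If only the new extracts are low, spike one extract after extraction and compare the added signal with the same spike in solvent. A weak response means suppression, so dilute or match last month's cell numbers. If your robot vortexes pierced vials with MTBE, suppression can also come from exposed septum silicone, so check a full extraction blank for peaks 74.019 Da apart and, if they have grown, use plain PTFE discs with a conical side-port needle to avoid coring. A normal spike response points to the prep, so check the robot's dispensed volumes, aspiration height and reconstitution. Extracting a few samples by hand is a good fallback.

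Check your endogenous lipids too. If they fell by the same factor, the ratios are probably usable, provided your QCs pass. If only the standards fell, suspect the spike, which would make your calculated concentrations about twice too high.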